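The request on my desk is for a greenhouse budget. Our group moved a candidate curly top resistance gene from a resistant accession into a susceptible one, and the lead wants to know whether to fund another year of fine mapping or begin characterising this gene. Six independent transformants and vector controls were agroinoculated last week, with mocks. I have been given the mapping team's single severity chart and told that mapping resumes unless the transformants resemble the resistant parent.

That rule could spend a year searching for a gene we already hold. The parent has its whole genome to protect it, while these plants have one piece. They might carry a tenth of the virus and lose one symptom, yet keep another that pins them near the susceptible end of the chart. I need a different rule before I can cost anything.

My proposal is to begin characterisation if independent transformants reproducibly beat the vector controls on viral load and on at least one individually scored symptom.

To set expectations, I'll pull the old genotype records. Were resistant homozygotes sicker than the parent? That would point to partial protection. Were heterozygotes intermediate? Then dosage may matter too.

Next comes a new score sheet, with yellowing, curling and any other obvious symptom kept apart through the whole analysis. The grades are absent (1), faint (2), clear on at least two leaves (3), widespread (4) and severe throughout (5). Someone blind to genotype will grade about ten plants per line against matching mocks. Days 10, 14 and 28 should do if the controls progress normally, and the last matters because green plants can yellow later.

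I'll test each symptom against the vector controls by Mann–Whitney and adjust for the number of comparisons. From qPCR on young growth, I'll calculate control load over line load and see which symptom moves with it. Support for this kind of split is limited to one gene, host and virus, so I won't guess now, but I will fix my choice before the repeat.

Lingering symptoms go in the report as incomplete protection. Healthier plants with just as much virus suggest tolerance. If nothing improves, I'll check the splice form and protein before blaming the candidate.

For now, I'm budgeting for qPCR, one repeat and a bombardment test to exclude interference with bacterial delivery. The mapping money waits on those.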